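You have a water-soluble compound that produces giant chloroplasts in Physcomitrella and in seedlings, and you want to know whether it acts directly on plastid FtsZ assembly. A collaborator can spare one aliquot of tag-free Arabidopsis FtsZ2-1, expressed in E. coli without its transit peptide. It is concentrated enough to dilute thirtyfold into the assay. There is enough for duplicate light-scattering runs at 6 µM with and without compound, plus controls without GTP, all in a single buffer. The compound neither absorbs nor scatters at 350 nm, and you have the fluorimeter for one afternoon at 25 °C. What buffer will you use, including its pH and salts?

With one aliquot and one buffer, you need conditions in which scattering mostly reports GTP-dependent assembly. Aggregates scatter strongly too, so the buffer giving the largest signal may not give the most interpretable one.

The familiar choice for bacterial FtsZ is MES at pH 6.5 with potassium and magnesium, which encourages polymers to associate and scatter well. Your protein, however, works in the chloroplast stroma, at about pH 7 in darkness and pH 8 in light. Without its transit peptide it should be acidic overall, so lowering the pH reduces the charge keeping molecules apart. That raises a risk of aggregation without GTP. Your controls would reveal it, but you would have no protein left to try again.

Moving to pH 7.5 may sacrifice some signal, but 6 µM should be enough for assembly, and the result will be more relevant to a plastid. HEPES buffers well there and binds little magnesium. Potassium supports FtsZ nucleotide turnover, and 100 mM should temper nonspecific electrostatic sticking. Magnesium at 5 mM comfortably exceeds the GTP you need. I would omit calcium and crowding agents, because forced bundling could conceal inhibition.

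The other worries are smaller. Thirtyfold dilution leaves only about three percent of the storage buffer, so carryover is unlikely to govern the outcome. There is no tag to promote association, and the compound is optically silent. FtsZ2 should assemble without FtsZ1, since it carries both surfaces needed to build a filament, and 25 °C suits a plant protein.

Use 50 mM HEPES-KOH at pH 7.5, 100 mM KCl and 5 mM magnesium chloride, starting assembly with 1 mM GTP. Adjust the compound stock to the same pH, and record a few minutes of baseline before each GTP addition to confirm that the protein stays soluble. I am fairly sure this will give interpretable assembly, though less sure how large the signal will be.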